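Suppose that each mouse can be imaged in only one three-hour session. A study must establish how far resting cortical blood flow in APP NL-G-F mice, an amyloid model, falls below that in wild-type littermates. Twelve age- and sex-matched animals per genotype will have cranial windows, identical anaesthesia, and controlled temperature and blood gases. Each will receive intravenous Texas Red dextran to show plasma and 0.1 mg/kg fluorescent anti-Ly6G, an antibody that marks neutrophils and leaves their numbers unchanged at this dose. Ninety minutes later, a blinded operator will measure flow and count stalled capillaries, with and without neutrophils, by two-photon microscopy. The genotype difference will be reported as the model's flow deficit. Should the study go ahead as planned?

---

Anaesthesia and window surgery can both alter cortical flow, and amyloid mice might respond somewhat differently, but matched treatment with controlled temperature and blood gases deals with that reasonably well. Texas Red dextran is a routine plasma marker given to both groups, and blinding protects the counts, so neither the dye nor the scoring worries me much.

The antibody is harder to dismiss, because it binds the very cells that can cause the deficit. In amyloid mice, neutrophils stick in capillaries and stall flow, and anti-Ly6G at higher doses can release those stalls within minutes, without waiting for depletion. Unchanged neutrophil numbers therefore do not show that their adhesion is unchanged.

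Is 0.1 mg/kg too little to matter? A 25 g mouse receives 2.5 micrograms, which for a 150 kDa antibody is about ten trillion molecules. With a few million circulating neutrophils, that is millions of molecules per cell, and roughly 10 nM in plasma. Even allowing for uptake elsewhere, it could occupy much of their Ly6G, and ninety minutes gives ample time for an effect. I cannot tell from occupancy alone how much adhesion would fall, but I cannot treat the label as inert.

Giving it to both genotypes would not cancel the problem. Wild-type mice have few stalls to release, while amyloid mice have more, so flow could improve mainly in the amyloid group and shrink the difference being measured. Not every lab that has looked finds such an improvement. Counting stalls with and without neutrophils would not reveal this, since any already cleared would be invisible. A small deficit could then mean either a mild model or a partly treated one.

The study should change its order before going ahead. I consider underestimation a real risk, although its size at this dose is uncertain. Within the single session, measure flow and total stalls with dextran alone, and report that genotype difference as the deficit. Only then inject anti-Ly6G and revisit the same vessels, treating the neutrophil counts as possibly lowered by the label.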